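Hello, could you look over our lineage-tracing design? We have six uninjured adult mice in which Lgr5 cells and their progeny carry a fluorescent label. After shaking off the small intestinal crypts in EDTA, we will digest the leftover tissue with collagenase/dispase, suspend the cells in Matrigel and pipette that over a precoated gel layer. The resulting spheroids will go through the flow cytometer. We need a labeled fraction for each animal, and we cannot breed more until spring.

Run as written, this could suggest that about two thirds of your mice lack spheroid-forming cells, when the failures are largely avoidable. Cells suspended in gel miss surface attachment, even with a layer underneath.

Instead, spread the washed cells in liquid EGF/Noggin/R-spondin medium on set Matrigel. Allow one hour at 37°C, gently remove the liquid, and only then cover with more Matrigel. Let it set and feed. Most or all mice should then yield spheroids. This rests on one laboratory's work, so try a spare animal's digest both ways first.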